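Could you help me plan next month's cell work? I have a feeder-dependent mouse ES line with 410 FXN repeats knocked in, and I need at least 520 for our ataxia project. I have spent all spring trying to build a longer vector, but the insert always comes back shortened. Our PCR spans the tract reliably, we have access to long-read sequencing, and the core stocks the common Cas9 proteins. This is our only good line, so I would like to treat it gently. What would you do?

Make one double-strand break beside the repeat with wild-type Cas9 ribonucleoprotein. Around nine clones in ten should keep their length, and roughly one in thirty should gain 100–240 repeats. The gentler-looking nickase works at C9orf72, but has not been seen to expand FXN or TCF4.

Bank your line, then order a guide cutting unique sequence about 15 bp downstream, plus an upstream one to try separately. For each reaction, precomplex 120 pmol of protein with 230 pmol of guide and electroporate two million cells. You need no template or selection. Start on feeders, switch to gelatin two days later, and pick about 300 colonies on day ten.

Look for PCR products above the parental band, treating blank lanes as possible primer-site deletions. Send candidates for long reads, including both flanks. Small indels are likely, so freeze some cut, unexpanded sisters for comparison.

My estimate has little data behind it, and not every lab sees the same thing. Check your first plate against untreated subclones and resize the screen accordingly.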